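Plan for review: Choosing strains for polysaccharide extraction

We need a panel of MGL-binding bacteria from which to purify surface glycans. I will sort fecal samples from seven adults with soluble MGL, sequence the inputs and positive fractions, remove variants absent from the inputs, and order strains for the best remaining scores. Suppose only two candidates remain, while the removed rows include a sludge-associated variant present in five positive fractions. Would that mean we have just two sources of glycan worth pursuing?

Restore the recurring variant to a separate, unscored list before ordering anything. Two candidates would only be what your filter let through. In human fecal MGL sorts, apparent contaminants missing from the input can match strains that bind specifically, and a glycan source is useful to you wherever it comes from. Don't force a score on it, as there is no measured input to divide by.

To set its priority, check whether it concentrates in the positive gate when equal positive and negative events from one sample are sequenced. Include a blank taken through staining and sorting to expose outside sources.

Before any extraction, grow each matching species separately, or you might scale up a non-binder that shares the sequence. Measure staining by flow cytometry at 25 µg/mL MGL and over 0–50 µg/mL, with 2 mM CaCl₂. Both 100 mM GalNAc and, on its own, 10 mM EGTA must block it.

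Attribute the glycans to the tested strain, since binding won't show that it was in the sort or a donor. Add passing strains to the panel, and grow them for extraction under the conditions in which they bound.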